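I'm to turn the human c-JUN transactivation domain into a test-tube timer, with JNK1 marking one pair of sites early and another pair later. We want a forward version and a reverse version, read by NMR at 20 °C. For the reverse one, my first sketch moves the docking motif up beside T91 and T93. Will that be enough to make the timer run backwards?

Proximity won't make those threonines fast. In purified c-JUN, local sequence outweighs distance downstream of the motif, and any sites my sketch leaves upstream would be strongly suppressed.

I'll instead exchange the S63/S73 and T91/T93 segments with their flanks, keeping both downstream. Since labs get differing results here, I'll run time courses on this and the original.

If the serines lead from the far position, that's my reverse timer. If the near position always wins, I'll tune spacing, and if the result is intermediate, I'll vary both.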